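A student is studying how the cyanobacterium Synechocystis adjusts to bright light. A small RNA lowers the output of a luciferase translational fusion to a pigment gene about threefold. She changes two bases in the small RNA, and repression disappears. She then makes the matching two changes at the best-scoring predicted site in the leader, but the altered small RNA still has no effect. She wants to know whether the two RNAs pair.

**Does this result exclude pairing?**
No. The same small RNA bases may bind two sites. Her mutation would break both duplexes, and repairing one cannot rescue repression that needs both.

**Where should she look?**
She should mask the top hit and search the entire leader and early coding region for complements to the 10–15 nucleotides around her mutation, keeping weak matches and wobble pairs.

**How should she test another candidate?**
She should compensate each site alone and both together, then assay with empty vector and each small RNA. If only the combined reporter switches to obeying the mutant, both sites contribute.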